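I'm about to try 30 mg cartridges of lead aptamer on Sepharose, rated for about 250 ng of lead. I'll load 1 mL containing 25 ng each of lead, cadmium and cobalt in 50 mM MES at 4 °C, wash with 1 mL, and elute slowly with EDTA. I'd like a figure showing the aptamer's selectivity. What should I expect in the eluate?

Overloading is the usual fear, but your lead amounts to only a tenth of the rated capacity. I'd look instead at how much solid those few ions will encounter. A support presents so many weak sites that, together, they can hold a scarce solute with no recognition at all. People who pull on single molecules meet something similar: beads lacking the intended protein attachment can still grab a filament once, probably through merely adsorbed protein, and get counted as active.

Your unintended sites are the DNA backbone and the Sepharose, and MES does little to suppress them. Expect lead in the eluate, poorly separated from cadmium and cobalt. Unrelated DNA would retain lead too, so the recovery would exaggerate recognition, while the contaminants could make you dismiss a good aptamer.

The medium has to hold down this background, and keeping competing cations out won't do that. Use 5 mM MgCl₂ alone, which is 1.02 g/L of the hexahydrate, at pH 6.0. Check the pH after adding acidic standards. Condition, load and wash in it at 4 °C, increasing the wash to 5 mL, and treat a poly-T cartridge identically. With slow elution at room temperature, expect about 80% of the lead and under 15% of the cadmium and cobalt, while poly-T yields about 10% of the lead.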